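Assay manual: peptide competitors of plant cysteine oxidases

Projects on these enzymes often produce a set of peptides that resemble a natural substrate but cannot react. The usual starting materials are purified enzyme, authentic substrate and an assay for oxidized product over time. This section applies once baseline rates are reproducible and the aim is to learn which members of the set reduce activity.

1. **Deliver candidate and substrate to the enzyme together.** The familiar practice of incubating enzyme with candidate first can increase PCO4 activity several-fold, so a real inhibitor can seem stimulatory.
2. Set up preincubation as its own condition, giving enzyme and candidate six minutes at 25 °C before substrate. This reveals enhancement and still lets you detect slow binders.
3. Run vehicle and unrelated-peptide wells for each order. They provide baselines, though neither removes an effect caused by the mimic itself.
4. Take slopes only while product rises linearly, since accelerated reactions level off early. Express each as R = candidate slope / vehicle slope for that order.
5. Select inhibitors from step 1, where enhancement interferes less. Require R to lie below one beyond control scatter, then confirm by dose-response without changing the order. Peptides with R near one may still bind.
6. For enzymes other than Arabidopsis PCO4, pilot both orders with a few peptides, because the evidence is limited to that enzyme. Where the two agree, preincubation remains acceptable.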